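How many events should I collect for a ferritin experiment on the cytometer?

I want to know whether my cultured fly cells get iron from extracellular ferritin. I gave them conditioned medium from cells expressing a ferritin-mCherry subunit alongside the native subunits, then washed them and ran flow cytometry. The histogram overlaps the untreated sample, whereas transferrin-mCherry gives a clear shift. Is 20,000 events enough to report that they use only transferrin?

More events will not justify that conclusion. Divide tags per carrier by iron atoms per carrier. Fly transferrin comes out near one, but a mixed ferritin cage with a few tags and thousands of iron atoms comes out near 0.001. The same iron supply could therefore vanish into autofluorescence. The mCherry might also block receptor binding, which no detector setting would fix. Your histograms cannot establish either explanation.

Ask whether ferritin relieves iron deficiency instead.

1. Starve the cells with an iron chelator, then wash it out. Replete cells have no deficit to correct.
2. Confirm that they remain viable and recover with loaded transferrin, which checks that trafficking works.
3. In transferrin-free medium, compare untagged loaded ferritin with iron-free ferritin, heat-denatured loaded ferritin, iron-matched ferric ammonium citrate, and buffer.
4. Measure something that depends on usable iron, such as aconitase activity, at a time when the transferrin control has responded.

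If intact loaded ferritin restores activity best, you have indirect support for it as an iron source. That would not demonstrate endocytosis or use by well-fed cells.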